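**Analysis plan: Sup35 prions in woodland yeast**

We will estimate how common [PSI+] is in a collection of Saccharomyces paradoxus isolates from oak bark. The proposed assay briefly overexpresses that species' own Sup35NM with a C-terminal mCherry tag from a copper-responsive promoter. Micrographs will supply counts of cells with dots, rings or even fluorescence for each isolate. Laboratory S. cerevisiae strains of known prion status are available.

**Reporter.** We will replace mCherry with GFP for primary scoring. In S. cerevisiae, [PSI+] cells usually appear diffuse with overexpressed Sup35NM-mCherry under conditions in which Sup35NM-GFP shows foci. The same failure here would cause us to miss whole isolates and underestimate prevalence. It is not established whether it extends to this species or to other linkers, so we will check our own constructs. Enhanced suppression, toxicity and ring formation will not count as validation, because the misleading fusion produces all three.

**Procedure.**

1. Every session will include known [PSI+], [psi-][pin-] and [psi-][PIN+] controls, sharing the isolates' construct and conditions. We will use S. paradoxus controls wherever their status can be established independently, and laboratory strains otherwise.
2. We will induce with 50 µM copper sulfate, which works for CUP1 in S. cerevisiae, and verify that each isolate fluoresces.
3. We will require clear GFP foci in the positive and diffuse signal in the [psi-][pin-] control. Any alternative reporter must match GFP in both. If the positive shows no foci, we will check induction and its prion status before scoring anything.
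4. For each culture, we will divide the number of cells with foci by the number of fluorescent cells, and compare that fraction with the controls.
5. We will record rings separately as new aggregation. Dots can also arise during overexpression in [PIN+] cells, so they will identify candidates only.
6. We will confirm status in uninduced cells wherever a suitable nonsense marker can be introduced, looking for loss of suppression after three passages on 4 mM guanidine hydrochloride.

**Reporting.** Without a positive control of the same species, diffuse isolates will be described as having no detected aggregates, with their status provisional. We will report confirmed carriers and unconfirmed candidates separately, each as a fraction of isolates scored with GFP. No isolate will count as negative on mCherry images alone.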